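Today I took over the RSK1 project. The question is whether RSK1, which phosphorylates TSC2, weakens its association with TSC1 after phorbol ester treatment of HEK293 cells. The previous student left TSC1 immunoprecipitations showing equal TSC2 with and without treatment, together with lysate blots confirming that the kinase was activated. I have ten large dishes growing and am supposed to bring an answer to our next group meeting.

Those equal bands describe the average TSC complex, and RSK1 may be sitting on very few. Halving the partner content of a 1% pool removes only 0.5% overall. My dishes should therefore go into a total-RSK1 immunoprecipitation.

I'll first check that TSC2 stays on RSK1 in our buffer, since a fleeting interaction would sink this plan. The recovered share of TSC2 divided by the recovered share of RSK1 will give a minimum estimate of the bound pool.

Then I'll use milligrams of treated and untreated lysate, with IgG controls and inputs, and probe for all three proteins. The number I care about is TSC1/TSC2 in the kinase eluate. If it drops while TSC2/RSK1 holds, composition has shifted. If the two subunits drop together, RSK1 has simply bound fewer complexes.

An RSK inhibitor will test causation, and TSC2 knockout cells will show whether TSC1 comes along indirectly. The precedent is mostly one group's Akt work, so I'll repeat this before trusting it. Preferential binding to free TSC2 will remain an alternative explanation.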